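Dear colleague,

Turning an activity down rarely removes it, and a sensitive system can make much of the remnant.

Yeast engineered to secrete abundant protein when given methanol can stain just as heavily for it on a blot with none. The promoter probably idles, while hours of accumulation and an amplified stain do the rest.

Bacteria can also thrive on a badly damaged biotin-making enzyme, provided that they make plenty of it, because they need mere traces of the vitamin. In each case, something important appears not to matter. That brings me to your project.

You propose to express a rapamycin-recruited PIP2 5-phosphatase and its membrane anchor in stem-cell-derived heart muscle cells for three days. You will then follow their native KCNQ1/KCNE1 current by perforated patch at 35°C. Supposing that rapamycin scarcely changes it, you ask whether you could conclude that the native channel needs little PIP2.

Your comparison lacks a state known to be free of the activity, so the remnant could affect both readings. The waiting phosphatase resembles the idling promoter, and the channel, like bacterial growth, may need little enzyme action to respond. A current already suppressed would look resistant.

These phosphatases are active before recruitment. In cell lines with the anchor, the dual phosphatase Pseudojanin can almost extinguish this current, and its 5-phosphatase version can halve it. Results vary between labs, and for heart cells this is only a suspicion. Settle it by giving sister cultures dead phosphatase plus anchor, and comparing current densities without rapamycin in 10–25 fluorescent cells each. Keep the weak ones. If the active group starts lower, report that loss, and don't read the flat response as independence.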